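Glance at a rat spleen stained for CD4, and you might take every positive lymphocyte for a T cell. Experience with mice encourages that reading. In rats, however, most B cells in a region called the marginal zone carry CD4 too, so an attempt to remove T cells by this marker would probably discard many of them.

A label that is exclusive in one setting can be shared in another, and anything done through that label then reaches bystanders.

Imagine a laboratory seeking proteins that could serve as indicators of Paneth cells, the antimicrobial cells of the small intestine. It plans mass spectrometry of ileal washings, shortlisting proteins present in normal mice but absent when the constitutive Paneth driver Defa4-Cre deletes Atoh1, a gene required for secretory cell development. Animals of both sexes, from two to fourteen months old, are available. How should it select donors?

The genetic driver is this laboratory's CD4, and moving between ages may be as consequential as moving between species. A search by subtraction assigns everything that disappears to the cell supposedly removed. Should bystanders disappear too, mucus proteins and gut hormones could join the list of Paneth products.

These mice do change with age. At 6–10 weeks they serve as a Paneth ablation model, but by about six months the small intestine has lost secretory cells broadly. The colon is spared, so its normal appearance offers no reassurance. The observations are few and come from inflammation-prone animals, and nobody can yet say when the change begins.

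The laboratory should choose two-month-old donors with littermate controls, and save ileum from each. Before running the washings, it should confirm that lysozyme-stained Paneth cells are gone, while MUC2-stained goblet cells and chromogranin A-stained hormone cells remain at control numbers.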